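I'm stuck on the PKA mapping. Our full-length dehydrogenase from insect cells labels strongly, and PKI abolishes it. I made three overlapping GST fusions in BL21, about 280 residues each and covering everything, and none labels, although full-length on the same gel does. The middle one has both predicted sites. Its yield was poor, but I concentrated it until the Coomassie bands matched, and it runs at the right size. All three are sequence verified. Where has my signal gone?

I suspect your middle fusion is misfolded or aggregated, hiding the sites, and a shorter piece of it may label well. Its poor yield points that way, and cutting a dehydrogenase into thirds is likely to break a domain. Concentrating can make aggregation worse, and an SDS gel would still look normal.

These are the possibilities, in the order I'd consider them.

1. The middle fragment is misfolded or aggregated. Spin it at 100,000 g for 20 minutes and compare supernatant and pellet, or look for it in the void on gel filtration. Soluble protein can still be misfolded, so either way, make nested pieces of about 120 residues around the predicted sites, cutting into the domain if necessary, preferably in loops. You can also fuse 15 to 20 residues around each predicted site to GST, since PKA usually accepts short peptides well, or remake the fragment at domain boundaries as an MBP fusion, induced overnight at 16 to 18 °C. Don't set this region aside unless short, soluble versions also fail.
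2. The preparation inhibits PKA. Salt, EDTA or concentrated detergent may have come along with it. Mix each fragment with full-length protein in one reaction, and if full-length labeling drops, desalt into kinase buffer.
3. The real site needs the intact fold or oligomer. It may not be either predicted site, and fragments would then never find it, so map it on the full-length protein.
4. The labeling depends on something from the insect cells, such as a comigrating contaminant or a copurifying kinase that PKA activates. PKI would abolish either. This is less likely, but check that the label follows your protein through another purification step or shifts on tag cleavage.

Do the spin and mixing tests first, as they take a day. Whatever they show, I'd send the full-length protein for mass spectrometry, since you already have a substrate that works. Incubate 5 to 10 µg with and without PKA, using 0.5 mM cold ATP and 10 mM MgCl2 for an hour at 30 °C. The untreated sample matters because insect cells add phosphates of their own.

Meanwhile, start the single and double alanine mutants of the predicted sites in the full-length construct. You'll need these even if a short piece labels, because truncation can expose normally buried residues. Loss of labeling in a mutant that retains dehydrogenase activity would be convincing evidence for the site.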